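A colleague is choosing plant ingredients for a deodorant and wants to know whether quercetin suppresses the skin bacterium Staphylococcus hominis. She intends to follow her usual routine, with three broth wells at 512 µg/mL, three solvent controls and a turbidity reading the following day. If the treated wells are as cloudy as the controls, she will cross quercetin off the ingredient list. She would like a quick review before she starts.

The detail that stands out is that a flavonol is being judged at just one concentration. In a reference strain of the related S. aureus, quercetin, galangin and kaempferol hold back growth in broth over only a narrow band, with cloudiness returning at two to four times the lowest inhibitory dose. Findings vary between laboratories, and for S. hominis she should assume neither that pattern nor steadily increasing inhibition. Growth at 512 µg/mL cannot tell her what weaker doses do.

She should check her own organism at 8, 16, 32, 64, 128, 256 and 512 µg/mL, in triplicate at a constant solvent level. The top dose stays because quercetin can need about 300 µg/mL against S. aureus. Alongside growth and solvent controls, each dose needs a bacteria-free blank, since undissolved quercetin adds to optical density.

She should read every well at 20–24 h, subtract its blank, and verify any loss of inhibition at higher doses with plate counts. Quercetin stays on her list if any concentration prevents growth, and comes off if all seven allow it.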